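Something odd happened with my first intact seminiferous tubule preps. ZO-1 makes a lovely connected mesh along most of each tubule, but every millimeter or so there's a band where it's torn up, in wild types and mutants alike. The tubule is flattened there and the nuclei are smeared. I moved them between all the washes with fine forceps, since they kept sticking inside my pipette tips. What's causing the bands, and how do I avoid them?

Those bands are almost certainly crush marks from the forceps. Flattening and smeared nuclei indicate mechanical damage, and gripping a new spot at each transfer would explain the repetition in both genotypes. Normal stage-dependent junction remodeling wouldn't smear nuclei.

Keep the tubules in one container and move the liquid instead. Let them settle in a tube or glass well for a few minutes, then draw off each wash under a dissecting scope, leaving a little behind. Alternatively, carry them between wells in a mesh insert or a 70 to 100 µm cell strainer.

For unavoidable transfers, cut a P1000 tip to a 2 to 3 mm opening and rinse it with 1% BSA in PBS. After fixation, adding 0.1% Tween 20 to washes also reduces sticking. Position tubules with an eyelash tool, and if you need forceps during dissection, hold only one end and trim it off. Mount with a spacer close to the tubule diameter, roughly 200 µm for adult mouse.

To confirm, process a few tubules untouched alongside a few deliberately pinched at a known spot. If the untouched ones still have bands, look for damage as you tease them apart, and try freeing them more gently.

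Your existing preps are probably usable between the bands. Exclude damaged stretches plus a fixed margin, choosing them from the nuclear channel while blind to genotype.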